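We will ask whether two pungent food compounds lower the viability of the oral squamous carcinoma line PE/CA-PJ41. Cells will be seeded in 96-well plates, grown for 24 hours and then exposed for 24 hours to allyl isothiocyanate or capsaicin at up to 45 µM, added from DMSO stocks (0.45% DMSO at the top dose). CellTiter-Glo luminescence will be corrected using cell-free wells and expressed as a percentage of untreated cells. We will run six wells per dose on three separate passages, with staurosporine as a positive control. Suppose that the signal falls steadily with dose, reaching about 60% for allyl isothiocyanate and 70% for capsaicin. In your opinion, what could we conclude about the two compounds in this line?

CellTiter-Glo responds to the ATP in a well, which reflects the number of living cells multiplied by the ATP in each. A fall can therefore come from death, slower proliferation or metabolic depression. If the line doubles roughly every one to two days, complete arrest for 24 hours would by itself give about 50–70% of the control signal. The proposed values thus need not involve killing, although they are reduced viability in the usual sense of this assay.

The solvent deserves consideration because the reference cells are untreated and DMSO may rise with dose. If both compounds were inactive, the curves would show only its effect. To explain the results, 0.45% DMSO would have to remove 30–40% of the signal in a day. Most carcinoma lines lose roughly 0–10% under those conditions, with substantial losses generally requiring 1–2% or more. Inactive compounds should therefore give nearly flat curves ending around 90–100%. DMSO might slightly inflate the effects, but is unlikely to create them.

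Direct interference with luciferase could also lower the light, and subtracting cell-free blanks would not correct that. However, the reagent halves the compound concentration and supplies abundant enzyme, and much of the reactive, volatile isothiocyanate will have gone by 24 hours. Neither compound is likely to inhibit the reaction by a third at these levels.

The reasonable conclusion is that both compounds modestly and dose-dependently reduce ATP-based viability in PE/CA-PJ41 cells, by about 40% for allyl isothiocyanate and 30% for capsaicin at 45 µM over 24 hours. Neither reaches an IC50 within the tested range, and the ten-point gap is too small to rank them firmly. A 0.45% DMSO control would refine those figures. The data would not establish cell death, TRP channel involvement or selectivity for cancer cells.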